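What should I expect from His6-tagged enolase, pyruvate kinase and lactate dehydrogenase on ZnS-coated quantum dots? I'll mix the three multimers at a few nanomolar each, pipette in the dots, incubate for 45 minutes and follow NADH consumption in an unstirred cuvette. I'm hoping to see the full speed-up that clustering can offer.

Notice that all three proteins will reach the surface together. With quick, firm binding, early contacts tend to persist, so timing probably governs who sits next to whom. Your pyruvate kinase may not be well placed between its supplier and its customer. You may well beat free enzymes, yet mistake a middling rate for the ceiling.

The ranking to anticipate is pathway order first, premixed second and reverse order last, though experience elsewhere is mixed and you should verify it. Add enolase to the dots, then pyruvate kinase, then lactate dehydrogenase, mixing gently and allowing 10 minutes each. For a possible further gain, make a version with a third of the dots going in before each enzyme, all additions 10 minutes apart. Compare both with premixed and dot-free samples in triplicate, matching enzyme concentrations and final incubation, and keep the fastest.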